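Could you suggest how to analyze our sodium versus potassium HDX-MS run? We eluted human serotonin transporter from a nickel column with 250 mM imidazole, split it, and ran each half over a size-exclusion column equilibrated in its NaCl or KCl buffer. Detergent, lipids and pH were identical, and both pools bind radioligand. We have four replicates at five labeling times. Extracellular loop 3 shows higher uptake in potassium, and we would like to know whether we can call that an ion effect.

Yes, provided it exceeds your replicate error. Imidazole is a concern when eluate is simply diluted, because it can raise this transporter's exchange in K+ without doing so appreciably in Na+. Your size-exclusion step removed it, so the ordinary comparison applies and needs no extra controls.

For each peptide and time, subtract mean Na+ uptake from mean K+ uptake. The standard error is √(s₁²/4 + s₂²/4), using the two replicate standard deviations. Apply your usual significance test, look for agreement at consecutive times, and report differences that pass as ion-dependent.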